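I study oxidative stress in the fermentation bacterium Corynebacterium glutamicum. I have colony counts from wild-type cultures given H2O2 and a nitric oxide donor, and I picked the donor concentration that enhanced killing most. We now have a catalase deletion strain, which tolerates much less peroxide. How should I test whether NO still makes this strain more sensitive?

The usual approach lowers only the peroxide, which risks a false negative. In catalase-deficient E. coli, sensitization through blocked respiration saturates at low NO doses, and excess NO protects. Your species may differ, so check by lowering the donor too. Find the smallest dose that stops oxygen consumption, then test from there to fivefold higher, alongside your original dose. Use several peroxide levels around the bacteriostatic one, with untreated and single-agent controls. Combined survival reproducibly below the product of the single-agent surviving fractions, at any pair, reveals sensitization without catalase.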